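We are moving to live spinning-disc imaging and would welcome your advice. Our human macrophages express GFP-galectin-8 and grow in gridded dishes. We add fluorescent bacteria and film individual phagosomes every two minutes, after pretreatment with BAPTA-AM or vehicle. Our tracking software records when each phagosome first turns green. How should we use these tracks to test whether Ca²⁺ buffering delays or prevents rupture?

Most people would plot time to the first GFP spot and treat dark phagosomes as intact. However, galectin-8 may need Ca²⁺ escaping locally to be recruited, so under BAPTA-AM a ruptured phagosome could stay dark throughout your movie.

Build the damage time course from galectin-3, which tolerates chelation. Fix dishes at several times, immunostain endogenous galectin-3 and a phagosome marker, and use the grids to find your filmed cells. Add an equimolar EGTA-AM arm as a slower buffer, and include bacteria-free dishes for all arms. Choose times that give clear, unsaturated vehicle staining.

Detect galectin-3 compartments regardless of GFP. At each time, subtract the bacteria-free mean per cell from the challenged mean, then compare treatments paired by experiment. Present your tracks separately as galectin-8 recruitment kinetics.

The dependence has not been established for overexpressed reporters, so check whether BAPTA-AM lowers the fraction of galectin-3-positive phagosomes carrying GFP. Galectin-3 favours late, extensive injury. To time the first small leaks or verify protection, film the escape of preloaded dextran.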